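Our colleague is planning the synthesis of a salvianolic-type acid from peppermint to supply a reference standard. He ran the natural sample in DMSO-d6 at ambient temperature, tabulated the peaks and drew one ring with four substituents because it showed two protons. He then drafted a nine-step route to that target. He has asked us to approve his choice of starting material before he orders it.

Most reviewers would first confirm the target with a routine HSQC, but that can repeat the same error. In such acids, broadening can conceal aromatic and oxymethine protons, along with their carbons, while other peaks remain crisp. His ring has two protons or more, so he could be making the wrong compound.

Before ordering, he should spike the tube with a few microlitres of D2O and recount, including emerging peaks. Remaining gaps call for HSQC and HMBC around 328 K. Precedents are few, so he should verify the totals against the formula before fixing the substitution.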